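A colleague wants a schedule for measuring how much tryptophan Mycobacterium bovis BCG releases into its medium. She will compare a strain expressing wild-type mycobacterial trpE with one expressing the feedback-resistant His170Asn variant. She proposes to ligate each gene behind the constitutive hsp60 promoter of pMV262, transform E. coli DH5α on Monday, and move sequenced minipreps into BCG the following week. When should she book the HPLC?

She should book once she has verified BCG clones, because her schedule depends on a miniprep she will not get. In DH5α, cloning His170Asn behind hsp60 in pMV262 consistently fails, although wild-type trpE clones. She would be left with only her control.

Have her prepare competent BCG now and electroporate the variant ligation directly into it, which yields correct clones. She should dephosphorylate the cut vector before ligating, desalt the ligation before pulsing, and plate all the cells after antibiotic-free recovery. Selection takes three weeks at 37°C on 7H11 with 25 µg/mL kanamycin. Allow further time to expand colonies and verify them by PCR across vector-insert junctions, digestion and sequencing. The wild type can go through DH5α as planned.

She might ask, "What goes wrong in E. coli, and would a different explanation change the plan?"

The likely cause is harm from an enzyme that tryptophan no longer restrains, but that is unproven. The direct route works whatever the explanation. Start the BCG culture before setting up the ligation.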